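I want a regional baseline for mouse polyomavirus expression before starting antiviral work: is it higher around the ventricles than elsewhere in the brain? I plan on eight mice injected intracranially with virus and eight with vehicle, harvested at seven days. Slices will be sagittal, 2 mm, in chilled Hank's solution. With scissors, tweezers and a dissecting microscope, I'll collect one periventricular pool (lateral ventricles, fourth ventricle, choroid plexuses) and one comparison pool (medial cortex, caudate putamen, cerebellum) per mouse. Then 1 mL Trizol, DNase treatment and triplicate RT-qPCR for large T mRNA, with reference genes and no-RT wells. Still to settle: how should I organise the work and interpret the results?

Let's imagine we get the wrong regional ratio despite clean vehicle mice, clean no-RT wells and steady reference genes. Those controls cover background, viral DNA and RNA input, but none tells us which tissue went into each tube.

So we work back to the dissection. The caudate borders the lateral ventricle and the cerebellum roofs the fourth, so a 2 mm slice can hide ventricular lining in our comparison pieces. Choroid plexus can also float away. How much would that matter? As a rough illustration, if periventricular tissue is tenfold higher and makes up 5% of the comparison pool, we still measure about sevenfold. Erasing that difference would take gross mixing or losing most of the infected lining, which is unlikely under a microscope. Carryover on tools would similarly tend to shrink the contrast.

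One step further back is the needle. An infected track through cortex or caudate could inflate the comparison pool. That matters if the track rivals the ventricular surfaces as a source, but inoculum reaching the cerebrospinal fluid meets a much larger area of susceptible ependyma and choroid plexus. We can keep the injection coordinates fixed and trim out the track.

We can therefore go ahead, expecting higher expression around the ventricles. We alternate infected and vehicle mice, use fresh Hank's and clean tools, and take comparison pieces first, leaving a margin from the ventricles. We confirm that the plexuses are collected and homogenise promptly, keeping tissue below about 100 mg per mL of Trizol. For each infected mouse, we subtract the periventricular ΔCt from the comparison ΔCt, then report the mean of the eight paired differences as a fold change with its confidence interval. Vehicle mice define background and should not serve as a denominator. The result is a day-seven baseline for pooled regional expression after this injection route, without identifying which structure or cell type contributes most.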